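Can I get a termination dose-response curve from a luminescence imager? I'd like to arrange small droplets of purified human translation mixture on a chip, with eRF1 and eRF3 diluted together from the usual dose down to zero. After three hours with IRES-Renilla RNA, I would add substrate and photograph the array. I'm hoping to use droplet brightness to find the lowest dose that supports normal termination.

Brightness alone could make even your zero dose look adequate. After hours of translation, a purified human mixture lacking both factors gives only slightly less Renilla activity, yet part of its product runs as slower, RNase-resistant bands. A camera cannot see that size difference.

Results aren't consistent across labs, so try the two ends of your series first, under the chip's actual incubation and magnesium conditions. Add a mixture without eEF2 to show what failed synthesis looks like. Use an N-terminally tagged reporter, image some droplets, and pool enough matching ones for a Western blot, since the shifted material can be faint.

Your gel needs to resolve extensions to the next in-frame stop or the RNA's end, at about 0.11 kDa per codon. Run samples with and without RNase A digestion at neutral pH. Peptidyl-tRNA loses its shift on digestion, whereas extended protein keeps it.

If the zero dose is much dimmer, build the curve from images. If it is bright with extra bands, plot the shift against dose. If it is bright without them, check the components for contaminating factors and titrate with a direct peptide release assay.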